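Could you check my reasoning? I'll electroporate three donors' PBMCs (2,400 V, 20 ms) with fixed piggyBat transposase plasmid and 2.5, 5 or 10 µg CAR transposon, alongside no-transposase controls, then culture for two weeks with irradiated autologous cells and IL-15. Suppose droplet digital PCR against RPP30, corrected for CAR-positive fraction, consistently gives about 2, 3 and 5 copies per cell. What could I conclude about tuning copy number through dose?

The obvious reading is that transposon dose tunes copy number, with four times the DNA giving about 2.5 times the copies.

Leftover plasmid could mimic that trend, since PCR also counts unintegrated DNA. However, two weeks of T cell expansion should dilute and degrade most of it, and your no-transposase controls measure what remains. To explain the trend, their uncorrected signal would have to approach that of the transposase cultures, which is unlikely in well-expanded cells.

With those controls near background, your reasoning holds. Across this range, dose adjusts the average from about two to five integrated copies per CAR-positive cell, and 2.5 µg gives the lowest burden.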